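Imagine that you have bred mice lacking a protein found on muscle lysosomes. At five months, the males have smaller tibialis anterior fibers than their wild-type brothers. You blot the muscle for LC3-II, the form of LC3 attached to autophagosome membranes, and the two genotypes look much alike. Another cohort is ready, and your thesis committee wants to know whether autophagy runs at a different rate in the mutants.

Two sinks can hold the same amount of water while their taps run at very different rates. To compare them, you plug the drains. Our plug is colchicine, injected intraperitoneally at 0.4 mg/kg now and again tomorrow, with muscle taken 48 hours after the first injection. Flux is average normalized LC3-II with the drug minus the average with vehicle, and the genotype-by-colchicine interaction tests your hypothesis.

Now, what matters most is proving that the plug holds. In fed mice it generally does, but laboratories disagree, and nobody has established why. So compare drug with vehicle in your own fed wild types before committing that cohort. A clear rise lets you study basal flux without fasting. No rise leaves basal flux unresolved, however similar the genotypes look.

Would you then try 0.6 mg/kg? Please don't, because that can be fatal. Add groups fasted during treatment, which opens the tap further. Do likewise if induction is what interests you. Get explicit approval, monitor closely, and keep the fast short, since two days can cost a fifth of body weight. Any difference you find there concerns induced flux alone.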